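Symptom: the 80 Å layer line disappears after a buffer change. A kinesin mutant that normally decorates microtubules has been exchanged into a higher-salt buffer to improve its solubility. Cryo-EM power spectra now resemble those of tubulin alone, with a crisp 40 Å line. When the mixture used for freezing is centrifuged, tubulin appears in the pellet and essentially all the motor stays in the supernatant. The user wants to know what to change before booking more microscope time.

The likely cause is that the motor no longer binds, so treat this as ordinary low decoration.

With mutants, a missing 80 Å line sometimes conceals a full coat of loosely oriented heads, since the signal needs regular positioning as well as occupancy. Such heads would still travel into the pellet with the microtubules. Here the motor remains in the supernatant of the very mixture that was frozen, so the spectrum can be taken at face value. There is no need to search real-space averages for a hidden coat.

To restore binding, lower the salt, which commonly weakens the electrostatic attraction between kinesin and tubulin. If the protein needs high salt for storage, keep a concentrated stock and dilute it into the original buffer just before use. Check that the intended nucleotide and magnesium were replaced after the exchange. If decoration is still low, raise the motor concentration or apply motor to the grid a second time before blotting.

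Freeze a test grid and compare its summed power spectrum with one from the original conditions. Book the full session once the 80 Å line has returned.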